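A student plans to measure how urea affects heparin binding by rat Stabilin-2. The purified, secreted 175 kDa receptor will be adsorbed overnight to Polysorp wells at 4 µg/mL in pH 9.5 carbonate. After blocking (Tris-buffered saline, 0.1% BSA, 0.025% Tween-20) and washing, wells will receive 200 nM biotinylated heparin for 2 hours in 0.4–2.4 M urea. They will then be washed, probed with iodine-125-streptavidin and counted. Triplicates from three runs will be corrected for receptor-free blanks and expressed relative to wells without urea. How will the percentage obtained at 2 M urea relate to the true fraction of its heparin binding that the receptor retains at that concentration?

Let's start with what we count: streptavidin attached to heparin that survived washing. The urea is gone before the probe arrives, so it cannot disturb detection, and our blanks remove heparin stuck to plastic or BSA.

Now suppose urea had no effect on binding. Could we still lose counts? We could if it stripped receptor from the well, but a false 30% drop would require losing about 30% of the active coat. Protein adsorbed overnight is held by many hydrophobic contacts, and blocking and washing with Tween have already removed the loosest material. Antigen coats generally tolerate brief washes with 6–8 M urea in avidity assays, so even over two hours we would expect little loss at 2 M. Treating wells with urea, washing, and then adding heparin would confirm this if binding recovered.

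Could we miss an effect instead? If 200 nM heparin is near saturation, affinity could weaken somewhat with little change in counts. That matters if we claim an affinity, but we are asking how much is bound.

So we expect the percentage at 2 M urea to approximate the true fraction of binding retained, for immobilised receptor at 200 nM heparin, with no correction needed for stripping.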